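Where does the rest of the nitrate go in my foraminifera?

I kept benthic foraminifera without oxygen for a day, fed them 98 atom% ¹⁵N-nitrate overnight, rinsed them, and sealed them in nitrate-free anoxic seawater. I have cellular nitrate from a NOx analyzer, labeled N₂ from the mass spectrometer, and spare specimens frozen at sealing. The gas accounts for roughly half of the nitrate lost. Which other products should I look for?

Dividing ¹⁵N in the gas by nitrate lost is the standard calculation, but it treats the cellular pool as pure tracer. Old nitrate can survive starvation, and rinsing cannot reach it. Your analyzer counts its consumption, while your gas calculation ignores the ¹⁴N it supplies.

Before looking for other products, freeze and thaw at least three replicates of your spare specimens several times. Measure total nitrate and ¹⁵N-nitrate in each extract, allowing for adhering water, and calculate f = ¹⁵N-nitrate / total nitrate. Then use:

N₂ yield = increase in (excess ²⁹N₂ + 2 × excess ³⁰N₂) / (f × stored nitrate lost).

If f is near 0.5, your yield doubles and the gap closes. Labeling is too poorly known to predict for your species, so use the measured value for each batch.

This requires a steady f, so confirm that no outside nitrate was taken up and that recovery does not significantly exceed 100%. Add any ammonium and nitrite, corrected the same way. Only a remainder after that calls for another sink.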